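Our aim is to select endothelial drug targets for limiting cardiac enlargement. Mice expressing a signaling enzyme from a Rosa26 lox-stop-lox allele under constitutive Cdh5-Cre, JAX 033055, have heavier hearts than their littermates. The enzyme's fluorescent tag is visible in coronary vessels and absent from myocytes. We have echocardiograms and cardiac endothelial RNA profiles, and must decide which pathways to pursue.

Target ranking will wait until we establish which cells drive enlargement. Negative myocytes leave the heart's sensory supply untested. This driver also activates Rosa26 in nearly all nodose and dorsal root ganglion neurons, probably during a brief embryonic window. Endothelial RNA changes could thus follow from a neuronal defect.

The deciding experiment will place the same allele under Tie2-Cre, JAX 008863, which spares dorsal root ganglion neurons. We will confirm comparable endothelial enzyme activity and compare heart size in each cross against its own littermates.

Because the neuronal pattern has little validation across alleles, we will also section dorsal root, nodose and stellate ganglia from several untreated adults per cross. Using NeuN and CD31 staining, we will score tagged neurons separately by ganglion, with vessels and tag-negative littermates as controls. Stellate neurons are expected to be negative.

If both crosses develop enlargement and Tie2-Cre spares the sensory neurons, we will rank shared endothelial pathways, remembering that both drivers reach blood lineages. If enlargement accompanies only neuronal recombination, we will investigate sensory involvement first, while allowing that endothelium may contribute.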